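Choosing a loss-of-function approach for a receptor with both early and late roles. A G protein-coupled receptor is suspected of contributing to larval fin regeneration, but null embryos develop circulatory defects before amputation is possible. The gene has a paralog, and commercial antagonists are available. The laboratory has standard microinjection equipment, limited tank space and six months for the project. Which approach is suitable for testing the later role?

I would use an antagonist added at amputation, then check its specificity genetically. This lets the circulation develop normally, needs almost no tank space and fits within six months, which a conditional knockout is unlikely to do.

Assuming zebrafish, first find the highest dose that preserves blood flow and normal growth in uncut larvae, testing roughly 0.1 to 30 µM with matched DMSO. Amputate the fin fold just beyond the notochord at two or three days post fertilization, refresh the drug daily and measure regrowth blind three days later. Use about 20 larvae per group in each of three clutches, ideally with two chemically unrelated antagonists. Housing larvae singly lets you compare each with its own starting photograph.

For specificity, test whether heterozygotes respond to lower doses than their wild-type siblings. Also knock out the paralog by F0 CRISPR with three guides, then amputate with and without drug. A defect that appears only in combination suggests redundancy.

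If the antagonists prove inactive or toxic, try rescuing the nulls through early development with receptor mRNA injected at the one-cell stage. It fades within a few days, so this works best when the early requirement is brief. A heat shock inducible rescue transgene is better for a longer requirement, but establishing it would consume most of your six months.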